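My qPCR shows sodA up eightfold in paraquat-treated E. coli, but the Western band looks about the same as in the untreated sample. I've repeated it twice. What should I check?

My first suspect is a saturated blot, since SodA is already abundant in aerobic E. coli and paraquat should raise it severalfold. Run twofold dilutions of both lysates, from about 10 down to 0.3 µg, with short exposures and a total protein stain for normalisation. If a difference appears at lower loads, work in that range.

Next, check specificity. SodB is similar in size, isn't induced by paraquat and may cross-react, masking the change. A sodA deletion strain, such as the Keio mutant, will settle this. If the band persists, you need another antibody.

You may also be harvesting too early. The transcript rises within minutes, whereas protein has to accumulate on top of the existing pool. Sample at 0, 30, 60 and 120 minutes and follow the OD. If growth stops, translation may be impaired, so lower the dose. Around 50 to 100 µM in well-aerated LB is a reasonable start.

If you harvest within two doublings of inoculation, inherited SodA could mask induction, since even an untreated overnight may accumulate it and stable proteins are lost mainly through growth. Blot each inoculum alongside your samples. If SodA is high, repeat after about eight doublings in exponential phase.

If the Western stays flat, run a native gel with the NBT/riboflavin activity stain, which separates SodA from SodB without an antibody. Activity depends on manganese, so supplement it if you use minimal medium. Targeted mass spectrometry is the fallback for measuring the amount directly.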